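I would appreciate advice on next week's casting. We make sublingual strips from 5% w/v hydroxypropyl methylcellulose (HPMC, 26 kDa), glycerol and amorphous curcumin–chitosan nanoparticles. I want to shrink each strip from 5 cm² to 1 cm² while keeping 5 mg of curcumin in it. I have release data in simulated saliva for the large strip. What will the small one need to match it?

Change the matrix. Shrinking the strip raises loading to 5 mg/cm², where release from this HPMC collapses. Even the mass released per square centimeter can fall, and swapping glycerol for propylene glycol or adding a little polyvinyl alcohol will not rescue it. Hydroxypropyl starch releases most of the dose in four hours. Use 15% w/v, pregelatinized at 80 °C, with 5% w/w glycerol. Cast 4 mm deep and dry at 60 °C for 3 hours. Check content uniformity and storage stability, its weak points, and accept the small strip only after measuring milligrams released beside the large one.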